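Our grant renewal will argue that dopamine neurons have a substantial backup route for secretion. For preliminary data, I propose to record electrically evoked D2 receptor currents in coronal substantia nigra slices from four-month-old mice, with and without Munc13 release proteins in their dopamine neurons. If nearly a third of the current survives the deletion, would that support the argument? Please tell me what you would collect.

It would show that the deletion badly impairs transmission, but your argument rests on the source of what survives. In slices like yours, the α2 adrenergic agonist UK14,304 reversibly suppresses about half the mutant current and just a sixth or so of the control current. If that portion comes from norepinephrine axons, as seems probable, your backup route is smaller than it looks.

I would collect the following from several cells per genotype. With AMPA, NMDA, GABA-A and GABA-B receptors blocked, clamp at −55 mV and give five 250 µA pulses at 40 Hz every minute. Average three stable peaks. Do so again after eight minutes in 1 µM UK14,304, and again after eight minutes in the α2 blocker idazoxan at 1 µM.

Should nothing fall, your ordinary percentage stands. Should the current fail to return, test for rundown with vehicle. Should it fall and return, call the difference α2-sensitive, and put both the baseline and drug-resistant amplitudes for each genotype in the renewal.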